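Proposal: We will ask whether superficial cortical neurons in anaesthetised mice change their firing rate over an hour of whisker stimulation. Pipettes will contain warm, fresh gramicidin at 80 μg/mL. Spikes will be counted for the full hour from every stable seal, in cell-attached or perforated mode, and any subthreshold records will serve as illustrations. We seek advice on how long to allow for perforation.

Review: An open-ended wait inside a limited session made me pause. When successes arrive early, a generous allowance is spent mostly on attempts that will yield nothing. With this solution in living cortex, usable patches perforate within about 10 minutes, and those still above 100 MΩ series resistance reportedly never become usable. A slice-style wait would ordinarily waste 20–50 minutes on each.

Here, however, a patch that never opens still answers the question. Spikes can be counted through an unperforated seal, and the design requires holding it for an hour regardless. Some patches may well stall, but each will still supply its firing rates. Allow the customary 30–60 minutes while the spike recording runs, and keep every stable seal for the full hour.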